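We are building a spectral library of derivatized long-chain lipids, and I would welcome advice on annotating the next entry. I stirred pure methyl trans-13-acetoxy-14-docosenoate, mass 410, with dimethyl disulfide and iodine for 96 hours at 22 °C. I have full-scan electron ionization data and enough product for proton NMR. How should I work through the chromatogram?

Start by looking for products of mass 398. An acetate beside a double bond is mostly replaced by a methylthio group, probably through an allylic cation, and the chain remains unsaturated. Sulfur lands at C13 or C15, so your pure ester gives two positional isomers. Labeling the largest peak as the conventional adduct, mass 504, would put a wrong identity in your library.

Next, plot m/z 299 and 185, which arise by cleavage beside the sulfur-bearing carbon, one from each isomer. Compare scans from the front and back of the peak, and enter it as a mixture if unresolved. A small earlier peak with a matching spectrum is probably cis material.

Then find the tris(methylthio) compounds, mass 492, using m/z 273 and 159. They may occupy several peaks but should total only about a quarter, against roughly 60% for the thioethers. Those proportions rest on little evidence, so check them in your own mixture.

Finally, confirm the thioethers in CDCl3. Look for olefinic signals near 5.17 and 5.40 ppm coupled at 15 Hz, the sulfur-bearing methine near 2.99, and the S-methyl near 1.97.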